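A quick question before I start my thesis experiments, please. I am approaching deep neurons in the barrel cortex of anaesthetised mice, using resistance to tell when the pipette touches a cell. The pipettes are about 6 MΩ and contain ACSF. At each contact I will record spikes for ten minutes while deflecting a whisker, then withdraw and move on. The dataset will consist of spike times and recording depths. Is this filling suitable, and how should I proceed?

Yes, ACSF is suitable. The filling becomes a concern when a similar blind approach is used to electroporate plasmid into mouse neurons. In that case, sodium-rich solutions can give good contacts but no labelled cells, and potassium gluconate internal solution is the safer starting point. The suspected reason, which has not been tested, is that ion gradients are disturbed while the membrane is permeabilised.

You are only recording spikes and withdrawing. You deliver no DNA and leave the membrane intact, so that concern does not arise. ACSF is a standard filling for loose-patch recording, whereas a potassium-rich solution leaking from the tip could depolarise nearby neurons and alter the firing you want to measure.

Filter the ACSF, enter under positive pressure, and reduce the pressure at your search depth. Advance in small steps until resistance rises consistently, then release the pressure and let the recording settle. Run the whisker protocol once the spikes are stable, and note the depth. Discard recordings with injury discharges or a deteriorating spike waveform.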